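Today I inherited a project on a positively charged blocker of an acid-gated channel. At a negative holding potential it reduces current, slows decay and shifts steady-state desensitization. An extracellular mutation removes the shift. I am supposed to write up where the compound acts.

I can't assign a site from that mutant, because it might disrupt desensitization itself. I'll inspect its drug-free curve first. Then I'll measure block, decay and the control-minus-drug midpoint separately at −70 and +50 mV, in matched solutions. On ASIC3, amiloride's midpoint shift nearly vanishes as positive voltage relieves block, yet its slowing of decay persists, so one effect cannot stand in for another. An effect that fades with block suggests a pore contribution, while one that stays suggests a site outside the membrane field. Neither result proves a location.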